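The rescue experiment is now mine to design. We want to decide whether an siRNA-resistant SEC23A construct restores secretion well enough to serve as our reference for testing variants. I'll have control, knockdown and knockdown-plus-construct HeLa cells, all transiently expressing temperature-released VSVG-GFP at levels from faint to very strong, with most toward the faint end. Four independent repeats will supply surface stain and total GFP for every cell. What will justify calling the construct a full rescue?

I can only judge a rescue where I can see the defect it is meant to repair. SEC23A knockdown takes about a tenth off transport in modest expressers, where SEC23B sustains most of it, and nearly a third in high expressers. Those sizes have little evidence behind them, so I'll measure my own. Still, a pooled mean would mostly reflect cells with little to rescue. It could look close to normal while the bright cells remained impaired. If the extra construct lowered VSVG expression, the mean could also shift simply because the mix of cells had changed.

So my procedure will be as follows.

1. I'll confirm that the surface staining and the detector are unsaturated, and include all healthy GFP-positive cells, with no upper brightness limit and no requirement for surface signal.
2. I'll score each cell as background-subtracted surface stain divided by background-subtracted GFP.
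3. I'll draw GFP bins from my distribution before comparing the three conditions, and give all three the same edges. There is no standard cut-off to borrow.
4. In each bin, I'll check that expression is comparable, then compare knockdown with control, and rescue with both, across the four repeats. If any condition is short of bright cells, I'll image more.
5. I'll move the edges and see whether the verdict stays the same.

Depleting SEC23A and SEC23B together would give me a positive control, but that block is obvious even in pooled data. It wouldn't show that an average can distinguish partial from full rescue.

Whatever I find will apply to the VSVG levels tested, and won't establish rescue of endogenous cargo. I'll pool only if the effects are flat across a well-sampled range and overall expression matches. I'll accept the construct as our reference if it reproducibly restores control-level transport in every bin where knockdown lowers it, including the brightest.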